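Tests with a common requirement fail together when it is not met. Mouse tissue containing a long proline-arginine repeat protein can stain negative with two different antibodies, although denatured extracts reveal the protein. Possibly its shape hides it. Both stains need an accessible target, so the second negative adds little to the first.

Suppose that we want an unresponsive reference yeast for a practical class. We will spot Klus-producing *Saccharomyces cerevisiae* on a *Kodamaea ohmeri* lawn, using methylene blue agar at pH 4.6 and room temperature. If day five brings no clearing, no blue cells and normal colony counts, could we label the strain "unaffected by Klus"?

These three readouts also have one requirement, so anything that fails to meet it escapes them all. Where the antibodies need an exposed target, these need cells to die or stop growing. The label could therefore be attached to a yeast that responds in another way.

At least one *K. ohmeri* strain does so. It forms a late, white, raised halo rich in elongated cells, without significant loss of viability. Keep the plates, and spot a toxin-cured derivative of the producer alongside. Timing is uncertain, but reading every two days for two weeks is a reasonable start. Under the microscope, compare the ratio of elongated to normal cells beside each spot and in distant lawn. Until that is done, the label should read "no killing detected; morphology not assessed".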